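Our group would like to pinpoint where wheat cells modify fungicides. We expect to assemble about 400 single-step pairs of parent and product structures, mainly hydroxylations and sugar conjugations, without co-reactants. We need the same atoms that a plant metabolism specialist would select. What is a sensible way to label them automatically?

Most people would run RXNMapper and label whatever changes. In the mammalian database MetaQSAR, that matches experts exactly about half the time, versus two thirds for maximum common substructure (MCS) alignment and over 90% for MCS with chemical rules. Wheat records need their own comparison, since the same weakness would misplace your sites.

Run both mappers on about 100 pairs, including hydroxylations, and inspect disagreements. Keep RXNMapper if they are rare. Revise your labelling rules if correct maps give unsuitable sites, and switch to MCS if it fixes wrong maps.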